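DNA fingerprinting is meant to tell a dairy which *Listeria innocua* strains persist there. But some resident clones resist one of the two cutting enzymes, possibly through methylation. Require both fingerprints, and you lose those residents and underestimate persistence.

Cell engineers likewise pick clones with extra protein. With the self-repressing regulator CRY1, a working clone can contain less than its parent, possibly owing to feedback, and be discarded. Both screens return only what their designers expected.

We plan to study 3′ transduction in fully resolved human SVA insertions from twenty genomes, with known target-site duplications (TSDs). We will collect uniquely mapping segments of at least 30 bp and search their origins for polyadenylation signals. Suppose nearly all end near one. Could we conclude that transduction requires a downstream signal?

We would be inferring a rule from cases already selected for their form, and selection can remove the exceptions. Short segments are our resistant clones and our low-protein cells. Losing them could make downstream signals seem more universal than they are.

SVA transductions can be about 9 bp, often just the source's TSD, apparently made without a downstream signal. So drop the floor, and check short segments against the bases directly following candidate parents' tails, with unrelated flanks as a chance control. Recover multiply mapping segments too, by excluding hits whose poly(A) tails or enclosing TSDs mark them as transduced copies. Then examine signal use separately in the short and long calls.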